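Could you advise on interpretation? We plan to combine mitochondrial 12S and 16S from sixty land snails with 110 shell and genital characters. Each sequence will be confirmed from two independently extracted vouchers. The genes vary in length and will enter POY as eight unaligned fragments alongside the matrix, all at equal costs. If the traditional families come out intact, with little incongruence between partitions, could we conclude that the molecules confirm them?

Contamination is the usual first worry, but matching sequences from independent vouchers largely deal with that.

My concern is that the evidence meant to test your classification stays adjustable while the evidence behind that classification is being scored. A procedure that minimizes total disagreement will use any such slack, and the resulting harmony is partly its own work.

In your analysis the slack is in which nucleotides count as homologous. POY can place gaps to suit the tree favored by shells and genitalia, and equal costs don't prevent it. You could then declare a family confirmed when the genes alone would split it. This can happen with arthropod rRNA, though the evidence is limited. For your snails it is a suspicion to check.

Before claiming confirmation, fix the positions whose homology secondary structure establishes. Align to molluscan templates, within groups and then across them, and accept stems supported by compensatory changes. Load confident regions as prealigned, retaining gaps as a fifth state. Leave each doubtful region as its own unaligned fragment, since a mistaken structural alignment would be locked in, and never put different helices together as though they were equivalent.

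Then analyze the fixed sites alone, all sequences alone and morphology alone, and run the combination with and without constraints. Distrust a family that displaces a strong molecular clade only in the unconstrained combination. Claim molecular confirmation for those that the sequences recover by themselves.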